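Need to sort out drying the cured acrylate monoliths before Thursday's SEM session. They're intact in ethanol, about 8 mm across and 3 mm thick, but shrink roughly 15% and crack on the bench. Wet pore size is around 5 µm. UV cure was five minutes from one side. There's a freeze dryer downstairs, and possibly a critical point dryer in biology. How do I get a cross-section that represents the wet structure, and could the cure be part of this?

I'd book the critical point dryer, since your samples are already in ethanol and it avoids both capillary forces and ice crystals. The cure could well be contributing. Capillary pressure in 5 µm pores is modest, so 15% shrinkage suggests a soft or ethanol-swollen network, and light scattering through 3 mm can leave the far side undercured.

Today, compare the two faces with a needle and dry a thin slice from each. If the far side is softer or shrinks more, post-cure the remaining pieces under ethanol for about ten minutes per face, keeping them cool and one untreated for comparison. This won't replace monomer that has washed out, so make future samples about 1 mm thick and cure from both sides. If both slices shrink equally, suspect swelling or low crosslink density, and add more crosslinker next time.

For drying, give 2 to 3 mm wide strips three changes of dry ethanol, an hour each with the last overnight, and keep them wet during loading. Use around six CO2 exchanges with 15 to 20 minute soaks, go to about 40 °C and 85 to 90 bar, then vent over at least 45 minutes. Run a spare by Tuesday if possible, as CO2 can swell or foam acrylates.

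If that fails or the dryer is unavailable, exchange into warm tert-butanol (about 30 °C) three times, freeze quickly and freeze dry overnight, checking first that the dryer can take solvent. Don't load them in ethanol, which won't stay frozen.

Fracture after drying, because a blade smears the pores. Score the back and snap, chilling in liquid nitrogen if the piece bends. Mount fracture side up, sputter 5 to 10 nm of metal and image at 3 to 5 kV near both faces and the centre.

Photograph each piece beside a ruler before and after drying. Shrinkage within a few percent is reassuring, while anything more calls for a wet confocal image to confirm pore size.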